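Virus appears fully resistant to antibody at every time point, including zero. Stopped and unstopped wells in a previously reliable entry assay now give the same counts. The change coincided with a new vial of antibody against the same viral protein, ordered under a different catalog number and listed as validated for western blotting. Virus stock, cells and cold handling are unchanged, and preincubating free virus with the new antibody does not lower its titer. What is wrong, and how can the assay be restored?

The new antibody almost certainly doesn't neutralize. Western blot validation shows that it binds denatured protein, but its epitope may be hidden on intact virions or irrelevant to entry. Surface virus therefore survives the stop and looks resistant even at time zero.

Reorder the original catalog number, ideally the same lot, or get a documented neutralizing antibody or antiserum. Titrate it on cold-bound virus and use a concentration that removes at least 95% of foci at time zero, since blocking attachment alone isn't enough.

If the new vial is much more dilute, one concentration series against free virus will show whether it is salvageable. If no neutralizing antibody is available, try a brief pH 3 citrate wash, provided your virus is acid sensitive and the cells tolerate it.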